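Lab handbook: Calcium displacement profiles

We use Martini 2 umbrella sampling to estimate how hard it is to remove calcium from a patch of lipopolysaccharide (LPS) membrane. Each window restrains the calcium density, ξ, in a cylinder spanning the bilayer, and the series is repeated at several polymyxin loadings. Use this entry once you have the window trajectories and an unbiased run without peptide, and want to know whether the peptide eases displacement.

The usual routine is to confirm overlap and convergence, then compare curves. It misses that calcium loss can freeze the sugars, ions and water, and frozen windows can look converged. Polymyxin brings freezing on at milder depletion, which may reverse its apparent effect.

1. Map the time-averaged lateral densities of calcium, LPS core and headgroup water separately for every window, using equal durations. Frozen beads leave sharp spots. Trust water most, because LPS is always slow.
2. Plot the mean root mean square fluctuation of lipid A phosphates against ξ over that interval. A drop from the unbiased, peptide-free value, with sharpening maps, locates each loading's onset.
3. Compare early and late blocks, since freezing can develop during a run.
4. Mark frozen ranges and compare profiles only where all loadings stay mobile, so that physical states match. If none is shared, or stiffening follows freezing, report the effects as inseparable.
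5. Check the direction atomistically with the same diagnostics, because this precaution is unvalidated and rests on one membrane composition.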